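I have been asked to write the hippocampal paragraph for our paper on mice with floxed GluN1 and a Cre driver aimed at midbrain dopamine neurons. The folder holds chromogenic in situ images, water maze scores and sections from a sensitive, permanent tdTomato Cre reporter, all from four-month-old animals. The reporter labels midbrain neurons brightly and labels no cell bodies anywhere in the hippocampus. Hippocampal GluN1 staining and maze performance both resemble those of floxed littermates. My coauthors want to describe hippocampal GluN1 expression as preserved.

What would make that description unsafe? Where Cre has been active, deletion happens cell by cell. Chromogenic signal is nonlinear, and expressing neurons in a packed layer can probably hide many negative neighbors while also supporting normal behavior. In such a region I would want individual neurons scored for NMDA currents before calling it spared.

So the question is whether Cre has ever acted in these hippocampal cells. Our reporter keeps a permanent record, including any brief activity during development, and it shows no labeled cell bodies there at the age of testing. The bright midbrain tells me that it works. It also needs only one recombination event, whereas the knockout needs two, so it would tend to overstate deletion. I have no reason to suspect hidden hippocampal loss, and no reason to request recordings.

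I will make the usual comparison of matched sections and write: "No Cre reporter-positive cell bodies were detected in hippocampus, and GluN1 mRNA signal was comparable to that of floxed controls." The preserved maze performance gets its own sentence.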